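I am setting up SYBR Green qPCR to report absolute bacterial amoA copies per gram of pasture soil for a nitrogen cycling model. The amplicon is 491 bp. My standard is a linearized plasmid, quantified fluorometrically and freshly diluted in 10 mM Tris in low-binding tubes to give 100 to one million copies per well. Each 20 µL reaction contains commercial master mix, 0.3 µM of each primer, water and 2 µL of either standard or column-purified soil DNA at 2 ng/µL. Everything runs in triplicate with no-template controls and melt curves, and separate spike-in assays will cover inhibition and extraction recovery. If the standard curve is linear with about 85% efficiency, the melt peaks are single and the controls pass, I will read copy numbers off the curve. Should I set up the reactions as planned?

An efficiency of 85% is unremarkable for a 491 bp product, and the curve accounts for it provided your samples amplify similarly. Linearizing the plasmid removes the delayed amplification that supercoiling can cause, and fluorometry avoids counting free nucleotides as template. That makes the nominal copy numbers credible, but will those copies amplify like the ones in soil DNA? A million copies of a typical plasmid weigh about 4 pg, so even your top standard holds a thousandth of the DNA in a sample well.

Theory alone would not say that this matters. There is limited experimental evidence with long SYBR amplicons that very DNA-poor wells can amplify less efficiently than DNA-rich ones, even with linearized templates and a respectable standard curve. The cause is unsettled, and some master mixes seem unaffected. If yours is susceptible, the standards will cross the threshold late and your soil counts could be several times too high, while the melt curves and blanks look fine.

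I would change the setup by adding 1 µL of 1 ng/µL pUC19, or another DNA lacking your primer sites, per 20 µL reaction, giving 0.05 ng/µL. Put it in the master mix shared by standards, samples and blanks. On a first plate with and without carrier, estimate each well's efficiency from its raw amplification curve using LinRegPCR. Read off copy numbers once standards and soils agree and the carrier blanks stay negative.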